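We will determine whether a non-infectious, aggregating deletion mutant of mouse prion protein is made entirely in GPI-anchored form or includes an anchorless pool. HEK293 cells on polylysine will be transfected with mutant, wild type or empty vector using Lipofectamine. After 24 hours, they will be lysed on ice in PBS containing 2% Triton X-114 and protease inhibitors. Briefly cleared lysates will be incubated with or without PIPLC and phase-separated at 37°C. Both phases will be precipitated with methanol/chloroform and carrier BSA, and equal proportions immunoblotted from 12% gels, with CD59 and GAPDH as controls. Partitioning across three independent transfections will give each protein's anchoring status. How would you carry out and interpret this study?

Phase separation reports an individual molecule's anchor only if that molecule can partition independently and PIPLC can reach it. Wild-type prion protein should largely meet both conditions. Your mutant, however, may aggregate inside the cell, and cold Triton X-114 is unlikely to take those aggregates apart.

Where would an aggregate go if all its molecules were anchored? The lipid draws protein into the detergent phase only if detergent can reach it. Anchors buried inside a particle could leave it aqueous even without enzyme, which is exactly the signal you would call an anchorless pool. Wild type, CD59 and GAPDH would give no warning, since they do not aggregate, and all three transfections could repeat the error. The aggregates must therefore come apart before the first separation, because treating only the detergent phase would miss this material. But a denaturant that unfolds prion protein may also disable PIPLC, so most of it must go before digestion. Phase separation can remove it while keeping anchored protein concentrated.

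I would make two changes. First, denature the lysates in 3 M guanidine hydrochloride for 45 minutes, then dilute and separate, keeping the aqueous phase for blotting. Second, dilute the detergent phase to about 0.04 M guanidine before incubating with or without PIPLC and separating again, with CD59 confirming cleavage. PIPLC-dependent loss from detergent demonstrates anchoring. Only mutant that stays aqueous after denaturation, without enzyme and above wild-type background, is a candidate anchorless pool.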